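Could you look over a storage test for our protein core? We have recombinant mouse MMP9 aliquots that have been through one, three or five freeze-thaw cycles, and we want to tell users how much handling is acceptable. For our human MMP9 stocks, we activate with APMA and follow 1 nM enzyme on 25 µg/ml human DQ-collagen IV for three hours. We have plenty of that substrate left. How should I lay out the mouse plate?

The natural first move is to copy the human protocol, but that could make every aliquot look ruined. Human MMP9 gives a dependable rise under those conditions, whereas even healthy mouse MMP9 is expected to stay at background. You would have no signal for freezing to reduce.

Activate all aliquots with APMA overnight at 37°C. Read them on 25 µg/ml DQ-gelatin for 30 minutes, using twofold dilutions around 1 nM and including wells without enzyme. Within the range where initial rate is proportional to concentration, subtract the blank slope from each sample slope and divide by enzyme concentration. Express each result as a percentage of the once-thawed aliquot. If you want to compare these with your human stocks, put those on gelatin too, starting at 0.25 nM.

The mouse enzyme's failure on human collagen IV is only sparsely documented, so try your once-thawed aliquot on it beside a human control. If that control rises and the mouse aliquot cleaves only gelatin, blame the pairing. Suspect damage or poor activation when gelatin fails as well.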